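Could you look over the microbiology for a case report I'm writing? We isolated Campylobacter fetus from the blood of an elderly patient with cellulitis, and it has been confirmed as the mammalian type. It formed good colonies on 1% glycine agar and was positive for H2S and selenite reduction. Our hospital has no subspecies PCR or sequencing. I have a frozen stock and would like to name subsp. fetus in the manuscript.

Revive the stock and require growth above 1.1% glycine before using that name. Your findings also fit subsp. *venerealis* biovar intermedius, whose tolerance extends to 1.1%.

Plate a McFarland 1 suspension in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, then incubate microaerobically at 36–37°C for about three days. Evidence for the cutoff is slim, so check that genotyped *fetus* exceeds it on your medium while classical *venerealis* and intermedius do not. If yours clearly exceeds it, write "presumptive subsp. *fetus*" and list the concentrations. Otherwise, refer it for genetic typing.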